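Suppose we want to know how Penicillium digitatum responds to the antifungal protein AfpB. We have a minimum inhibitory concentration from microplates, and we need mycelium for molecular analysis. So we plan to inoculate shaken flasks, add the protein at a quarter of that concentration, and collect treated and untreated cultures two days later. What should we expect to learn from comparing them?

The inhibitory concentration comes from a plate, but the fungus will grow in a flask. For at least one strain, that change decides the experiment. AfpB added at inoculation prevents measurable growth over 48 hours at one sixteenth of the reported plate MIC of 4 µg/mL. Our quarter dose would leave nothing to compare.

This applies to 10^6 conidia/mL in 200 mL of quarter-strength potato dextrose broth, in 1-L flasks at 180 rpm and 25°C. Aeration might contribute, or plate plastic might capture protein, but nobody has established the cause.

So take your dose from growth in the final vessel. Here, that means 0.03 µg/mL, about MIC/130. Even then you lose about 95% of the biomass and collect around 0.05 g per flask, with direct effects inseparable from stunting.

If you want the immediate response instead, grow the mycelium for 48 hours and then give it 1 µg/mL for 1 or 3 hours. Our question concerns growth in the protein's presence, so we will use 0.03 µg/mL and count flasks from that small yield.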